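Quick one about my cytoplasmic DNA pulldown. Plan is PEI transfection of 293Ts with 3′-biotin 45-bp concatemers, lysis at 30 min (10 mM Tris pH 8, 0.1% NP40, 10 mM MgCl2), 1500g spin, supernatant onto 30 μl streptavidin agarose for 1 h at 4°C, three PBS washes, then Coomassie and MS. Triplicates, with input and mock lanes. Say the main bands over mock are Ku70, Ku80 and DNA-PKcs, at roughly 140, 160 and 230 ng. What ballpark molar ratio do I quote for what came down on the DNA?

I need moles, so I divide each mass by its molecular weight. Ku70 gives 140 ng over 70 kDa, or 2.0 pmol. Ku80 gives 160 ng over about 83 kDa, or 1.9 pmol. DNA-PKcs gives 230 ng over about 470 kDa, or 0.5 pmol.

Could these have arrived on the beads or biotin instead? Bead binders should appear in the mock too. Biotin is mostly buried in streptavidin, and Ku binds DNA ends very tightly and then recruits DNA-PKcs, so tag binding is an implausible source for much of this trio.

Following the complex onward, I expect Ku to survive the spin, incubation and PBS washes better than DNA-PKcs, because Ku encircles the DNA. That loss could be appreciable, and binding can also continue after lysis, but both affect inferences about occupancy inside cells rather than the tally of what was recovered. At the gel, differences in staining and incomplete entry of such a large protein could shift the estimate by perhaps tens of percent, well short of fourfold.

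I would quote Ku70:Ku80:DNA-PKcs as roughly 4:4:1, or about one DNA-PKcs per four Ku heterodimers, described as a Coomassie-based estimate of the recovered material. That is reasonable for concatemers, which can each carry several Ku rings.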